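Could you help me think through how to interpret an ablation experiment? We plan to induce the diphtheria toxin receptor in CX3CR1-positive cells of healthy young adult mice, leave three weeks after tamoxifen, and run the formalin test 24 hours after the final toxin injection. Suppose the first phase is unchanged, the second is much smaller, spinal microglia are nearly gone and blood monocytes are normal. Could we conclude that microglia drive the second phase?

That result would leave the responsible cell type open. Blood monocytes are spared because they are replaced during the wait, but long-lived recombined cells stay vulnerable, and toxin can still deplete macrophages in the dorsal root ganglia (DRG). At 24 hours you may have lost both populations. That could inflate the apparent role of microglia, although DRG macrophages can resolve pain as well as promote it.

The intact first phase doesn't settle it either. Depleting macrophages with clodronate can give the same pattern, though labs differ on which phase changes. Here is what I would do.

First, induce with four intraperitoneal injections of tamoxifen at 150 mg/kg, spaced by 48 hours. After at least three weeks, try two toxin injections at 50 µg/kg, also 48 hours apart.

Second, aim for day 3 after the last injection. By then DRG macrophage numbers can be close to normal, while spinal microglia can remain mostly absent through day 4. This choice comes from histology, and it isn't established that it changes the behavioural outcome.

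Third, verify it in a pilot. On days 2 and 3, compare Iba1 in dorsal horn and lumbar DRG, and F4/80 in paw skin, with toxin-only controls. If microglia alone are depleted throughout, keep the schedule. If ganglia or skin show a dip, find a day when they have recovered and microglia have not, looking later if needed.

Fourth, give formalin on that day, alongside toxin-only controls, and repeat all three stains in those very animals. Don't substitute an intraperitoneal clodronate group, because that treatment can spare DRG macrophages.

When writing up, note that the returning cells could be inflammatory monocytes and that brain microglial loss may contribute. If phase two falls with peripheral counts normal and microglia depleted, conclude that microglia contribute. If you cannot separate the losses, report their joint effect or add a more selective method.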